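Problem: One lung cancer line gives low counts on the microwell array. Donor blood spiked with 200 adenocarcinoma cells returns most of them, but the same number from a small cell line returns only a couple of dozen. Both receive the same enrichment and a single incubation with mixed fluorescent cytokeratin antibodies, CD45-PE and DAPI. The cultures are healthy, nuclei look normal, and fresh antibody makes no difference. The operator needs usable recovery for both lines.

Switch to unlabelled cytokeratin primaries followed by a bright, subclass-specific secondary. The likely cause is low antigen abundance, which can hide some 90% of cells from direct conjugates even when nearly every isoform is covered. Multiple secondaries on each primary lift many above background.

Treat fixed, permeabilised, Fc-blocked cells with CK3-6H5, AE1 and AE3 (start at 5 µg/mL) for 30 minutes. After three washes, incubate for 20 minutes with Alexa Fluor 488 anti-mouse IgG1 (10 µg/mL), DAPI (0.5 µg/mL) and the IgG2a CD45-PE clone 5B1 (about 1:11). Wash another three times. Avoid HI30, J33 and general anti-mouse secondaries, which would make leukocytes fluoresce in the cytokeratin channel.

Reset thresholds using the troublesome line, unspiked donor cells and a primary-omission control. The improvement is documented for few lines, so confirm it by running both stains on a split sample. Expect little change in the bright line.

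If counts stay low, count cells before staining. Enrichment loses some, and dielectrophoresis traps small cells less strongly. Amplification rescues neither lost cells nor those devoid of cytokeratin.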